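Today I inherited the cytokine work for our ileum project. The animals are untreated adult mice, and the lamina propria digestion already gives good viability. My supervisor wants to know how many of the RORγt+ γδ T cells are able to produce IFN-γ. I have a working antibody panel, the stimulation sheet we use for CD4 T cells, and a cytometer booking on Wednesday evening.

The CD4 sheet goes straight to PMA/ionomycin, which would leave nearly all my capable cells looking negative. I need to make room on Wednesday for IL-23 priming. IL-12 is tempting, but it brings out fewer IL-17A/IFN-γ coproducers and so lowers the total.

At eleven, I will put the cells in complete medium at 37°C with 40 ng/mL mouse IL-23 and no monensin. At two, I will add PMA, ionomycin and GolgiStop to 50 ng/mL, 750 ng/mL and 1 µL/mL respectively. At half past five, I will wash with cold PBS and begin viability and surface staining, followed by intracellular RORγt, IL-17A and IFN-γ.

Each ileum also needs an unprimed stimulated well and a GolgiStop-only well. Since the cytokine comparison rests on little data, I will run 20 ng/mL IL-12 on the same clock.

My answer will be the IFN-γ+ percentage of live RORγt+ γδ T cells minus the GolgiStop-only percentage, split by IL-17A status and labeled with the stimulus. If nothing appears, I will check Tbet and the IL-23 stock first.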